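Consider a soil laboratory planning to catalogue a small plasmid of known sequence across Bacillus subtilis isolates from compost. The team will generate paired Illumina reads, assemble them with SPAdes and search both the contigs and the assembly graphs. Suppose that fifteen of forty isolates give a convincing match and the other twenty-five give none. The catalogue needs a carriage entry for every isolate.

Question 1. What do the searches establish?

They establish fifteen carriers and leave twenty-five isolates unresolved. With E. coli short reads, SPAdes can lose an entire plasmid from both outputs even though the reads are enough to rebuild it. Whether B. subtilis behaves likewise is untested, so the team should assume neither that it escapes the problem nor that it is affected equally often. Agreement between contigs and graph is not independent support, because one is derived from the other.

Question 2. How should the team look for overlooked carriers?

It should return to the reads of the twenty-five. After removing adapters and quality-trimming at Phred 20, it runs plasmidSPAdes on the pairs with default settings. In E. coli, that retrieves about half of the plasmids missing from the ordinary assembly.

The output consists of bins, each a set of contigs predicted to make up one plasmid. Every bin is aligned to the target with QUAST and scored as follows:

Recall = aligned length / plasmid length

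Precision = aligned length / bin length

F1 = 2 × recall × precision / (recall + precision)

An F1 of 0.95 or more counts as a correct reconstruction. Precision is included because chromosomal sequence often ends up in bins. New carriers are added to the original fifteen, whose calls stand because plasmidSPAdes itself misses some plasmids.

Question 3. What should be entered for isolates with no passing bin?

That outcome is inconclusive, so their reads must first be mapped to the known plasmid. Nearly full coverage, including plasmid-specific regions, supports "likely present". Negative entries should refer to the reads, since reanalysis cannot reveal a plasmid lost during culture or DNA preparation. For isolates with good chromosomal depth and no coverage of the specific regions, the team should enter "not detected in the reads".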